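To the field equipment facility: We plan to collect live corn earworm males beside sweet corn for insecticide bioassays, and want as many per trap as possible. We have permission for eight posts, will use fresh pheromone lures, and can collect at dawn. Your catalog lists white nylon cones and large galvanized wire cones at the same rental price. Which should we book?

Reply: Those two models will carry the same odor but look quite different in a crop. When an animal uses its eyes while tracking a scent, a source that fades into the background can be harder to locate, however good the bait.

Corn earworm males appear to do this even at night, probably responding to brightness against the leaves. Gray wire is the dim option, and despite its size it can take under half the catch of white nylon. You could run short of test insects and blame a weak flight.

Of the two as supplied, book the nylon. If you can spare an afternoon, also borrow some wire cones and wrap them in white cheesecloth. Cover cone and collector separately so that the top lifts off, and leave the entrance and funnel clear. Expect an improvement over bare wire, though it may be only about 40 percent. Wrapped cones might even double the nylon catch, but evidence for that is thin. Set them out in four pairs with nylon traps, swap positions nightly, and keep whichever design supplies more living males.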